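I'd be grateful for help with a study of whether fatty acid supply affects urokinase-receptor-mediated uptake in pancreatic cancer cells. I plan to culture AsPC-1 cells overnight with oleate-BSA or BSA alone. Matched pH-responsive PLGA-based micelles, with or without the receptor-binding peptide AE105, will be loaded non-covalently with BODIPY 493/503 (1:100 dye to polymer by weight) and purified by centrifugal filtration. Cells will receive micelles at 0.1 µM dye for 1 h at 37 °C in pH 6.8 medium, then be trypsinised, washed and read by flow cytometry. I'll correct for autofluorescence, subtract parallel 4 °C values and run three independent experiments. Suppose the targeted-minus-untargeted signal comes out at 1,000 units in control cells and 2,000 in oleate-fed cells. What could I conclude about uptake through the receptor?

The cytometer measures BODIPY retained in each cell, whether or not it is still inside a micelle. BODIPY 493/503 is a small, membrane-permeant neutral lipid stain, and nothing tethers it to your polymer. Filtration removes free dye beforehand, but cannot prevent transfer to proteins, membranes and lipid droplets during the incubation. Even a fraction of 0.1 µM can stain droplets, and overnight oleate is a standard way to enlarge that compartment, plausibly severalfold. Your treatment therefore changes the cells' capacity to collect and retain the label.

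Subtracting the untargeted signal would remove this if both formulations gave an identical, purely additive background. However, AE105 holds micelles at the cell surface and brings them inside, where they can unload dye. Droplet-rich cells can keep more of that extra dye through incubation, trypsinisation and washing, so the targeted increment itself can grow. Any difference in leakage between formulations is amplified too. The 4 °C control cannot correct this, because cold slows dye transfer as well as endocytosis. Only a twofold difference in capture or retention is needed, which is quite plausible here.

You could conclude that oleate doubles the AE105-associated dye signal, but not that it doubles receptor-mediated uptake. Unchanged uptake into cells with more droplets could give the same result. Repeat with a non-lipophilic, pH-insensitive fluorophore covalently attached to the polymer, and test receptor dependence with excess free AE105 or uPAR knockdown. A free-BODIPY control and imaging will show how much droplet staining contributes. A receptor-dependent increase that persists with the covalent label would support your hypothesis.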